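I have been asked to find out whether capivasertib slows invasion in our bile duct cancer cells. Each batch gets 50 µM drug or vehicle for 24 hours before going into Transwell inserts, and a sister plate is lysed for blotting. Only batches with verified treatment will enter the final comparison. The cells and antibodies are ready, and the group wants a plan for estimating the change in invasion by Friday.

My invasion estimate will depend on which batches I admit, so the blot rule comes first. I would ordinarily want total AKT level across the lanes. But this much ATP-competitive inhibitor for this long can bring the protein down. If I excluded those batches, I might keep mostly weak treatments and understate the effect.

First, I'll run three independent pilots in these cells at this exact dose and duration, with replicate vehicle plates and a parallel viability assay. I'll probe pS6, pAKT S473, total AKT and actin, adding pPRAS40 because S6 lies several steps from AKT.

Second, I'll judge loading and integrity from actin. Weak AKT and weak pS6 beside healthy actin fit a drug response. A lane that is faint throughout points to too little sample, degradation or dying cells.

Third, I'll calculate each band's fold change as (band/actin with drug)/(band/actin with vehicle). I can't lean on pAKT/total AKT, since losing half the AKT would double it without any extra pAKT.

Fourth, I'll take pAKT's expected direction from the pilots. I anticipate a rise, though that isn't universal for this class. If pAKT/actin is flat while pS6 drops, I'll check whether a smaller AKT pool is hiding increased phosphorylation.

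Fifth, I'll derive cutoffs from the treated pilots and vehicle variation, as there is no standard amount of AKT loss to borrow. My rule will read: "Include evenly loaded batches with reduced pS6, confirmed by pPRAS40. Total AKT may fall or stay the same."

Sixth, I'll verify that this admits the treated pilots and turns away vehicle-only pairs, then freeze it before anyone counts an insert.

Finally, I'll compare invasion with matched vehicle across all admitted batches. I'll describe any difference as an effect of capivasertib, because a passing blot cannot show that a phenotype at 50 µM is specific to AKT.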